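Seeing two dye colours overlap along peptide fibers, a hasty reader would credit the peptides alone with mixing well. Yet exchanging the dyes can change the apparent mixing, even when few molecules are labelled. Each dye probably disturbs its carrier's contacts differently, although fibers still form.

In worms, the developmental regulator LIN-28 is normally abundant with a fluorescent tag, and the animals look healthy. It is nevertheless slightly weakened. Deleting sequences that restrain its production disrupts development in untagged worms, but seems harmless in tagged ones.

In both cases a sample looks sound while its label alters what the molecule does.

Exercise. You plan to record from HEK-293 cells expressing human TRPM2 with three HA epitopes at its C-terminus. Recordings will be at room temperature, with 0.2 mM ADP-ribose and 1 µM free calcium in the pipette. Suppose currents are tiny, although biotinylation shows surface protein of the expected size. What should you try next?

Solution. All the evidence would come from one labelled version, and a label can disrupt contacts that size and location do not test. The epitopes correspond to the dyes and the fluorescent tag, and the surface band to the intact fibers and healthy worms. Trusting that band, you might blame the solutions or decide that the channel is naturally insensitive.

In fact, triple HA leaves currents strongly reduced even at 0.6 mM ADP-ribose, and almost removes the H2O2 response. It probably disturbs the adjacent NUDT9H gating domain. The fiber and worm problems call for unlabelled samples, but here a shorter label largely restores function.

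Introduce a stop codon directly after the first HA repeat, and confirm that the other two lie beyond it. Then compare single-HA, untagged and mock cells at 0.2 and 0.6 mM ADP-ribose with matched calcium, dividing peak current by cell capacitance to see how complete the recovery is.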